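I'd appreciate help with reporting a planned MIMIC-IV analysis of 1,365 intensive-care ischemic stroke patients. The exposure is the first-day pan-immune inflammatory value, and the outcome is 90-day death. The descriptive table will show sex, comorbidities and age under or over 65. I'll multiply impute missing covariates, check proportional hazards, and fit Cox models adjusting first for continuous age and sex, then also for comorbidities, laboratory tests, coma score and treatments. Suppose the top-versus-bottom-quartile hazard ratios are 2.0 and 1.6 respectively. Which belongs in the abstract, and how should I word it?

I'll trace the exposure first. It begins as a first-day blood count and becomes neutrophils times platelets times monocytes, divided by lymphocytes. Along the way it picks up stroke severity, infection and treatment effects, and patients without a differential count drop out. Dividing it into quartiles then discards variation within each group. That leaves a valid comparison among patients with measured counts, but the value partly reflects how ill they already are. The fall from 2.0 to 1.6 fits that overlap. Some treatments could lie on the causal pathway, so I'd interpret the adjusted figure as a prognostic association.

Then I follow age, which influences both blood counts and death. If it entered the model only as under or over 65, a 66-year-old and a 90-year-old would count as alike, and substantial confounding could remain. But that split appears only in the descriptive table, and both Cox models use continuous age. Some curvature could escape a linear term, and MIMIC-IV groups ages above 89. To erase a hazard ratio of 1.6, those leftovers would have to be strongly related to mortality and very unevenly distributed across quartiles. I'd expect only a small shift.

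I would put the fully adjusted 1.6 in the abstract, since it shows what the marker adds beyond the recorded clinical picture, and give both models in the results table. My wording would be: “Among 1,365 intensive-care patients with ischemic stroke, the highest quartile of first-day pan-immune inflammatory value was associated with a higher hazard of death within 90 days than the lowest quartile (hazard ratio 1.6, 95% CI [lower to upper]), after adjustment for age, sex, comorbidities, laboratory tests, coma score and treatments.” The interval should be the one pooled across imputations.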